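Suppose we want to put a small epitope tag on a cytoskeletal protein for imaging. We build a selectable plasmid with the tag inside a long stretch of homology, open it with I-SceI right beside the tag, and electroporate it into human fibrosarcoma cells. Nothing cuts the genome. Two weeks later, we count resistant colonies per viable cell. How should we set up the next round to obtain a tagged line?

Let the cell do the cutting. Free ends promote recombination, but DNA opened beforehand may survive delivery poorly. Send in circular donor with a source of nuclear-localized I-SceI, and you may get roughly triple the colonies, with much better odds of targeting. Also move the cut about a kilobase from the tag, within the homology, because nearby changes are often lost. The evidence is narrow, so check both donor forms yourselves at equal total DNA. Compare resistant colonies divided by viable cells plated, then verify both junctions and the tag.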